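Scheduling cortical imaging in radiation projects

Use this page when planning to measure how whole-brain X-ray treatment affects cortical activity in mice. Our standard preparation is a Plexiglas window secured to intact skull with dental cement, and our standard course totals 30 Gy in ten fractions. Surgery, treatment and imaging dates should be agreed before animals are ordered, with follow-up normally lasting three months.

1. Schedule implantation after irradiation by default. Windows present during treatment can lose optical quality, though firm evidence is lacking. The loss could resemble a brain effect, and unirradiated sham windows cannot cancel it.
2. Randomize age-matched animals to treatment or a separate sham cohort. Image at equal animal and window ages, since both can affect recordings.
3. Reserve time for recovery and seven days of acclimation before awake imaging, so that mice are healed and settled. The best interval between radiation and surgery remains an open question.
4. Monitor clarity, reflectance and vessel sharpness in both cohorts with unchanged acquisition settings, because late implantation does not guarantee a clear view.
5. If you need images before, during or immediately after treatment, pilot a few age-matched, implanted mice first. Take those optical readings, give half the full course and half matching anesthesia alone, and remeasure throughout follow-up. This distinguishes radiation effects from routine clouding.
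6. Approve early implantation if neither pilot group deteriorates. Rework the preparation if both deteriorate alike, and keep the default order if irradiated windows deteriorate more.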